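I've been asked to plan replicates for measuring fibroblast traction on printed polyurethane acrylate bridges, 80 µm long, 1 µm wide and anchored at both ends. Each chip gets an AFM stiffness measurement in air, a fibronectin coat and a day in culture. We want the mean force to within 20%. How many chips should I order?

Every replicate would rely on a stiffness taken in surroundings that the cells never see. A thin span with fixed ends may owe much of its stiffness to tension left from manufacture, which liquid could ease. Averaging cannot remove an error that all chips share.

Slender IP-PDMS beams soften about sixfold on immersion, probably for that reason, and barely change with warming or two days in medium. For my resin this is only a suspicion, but if it holds I'd report a precise, inflated mean. Calculation is no shortcut, as even wet IP-PDMS beams can be three to eight times stiffer than models lacking prestress predict.

So I'll order a pilot chip first and push the same bridges sideways at midspan in air, in liquid, and after a day in warm medium. I'll convert deflections with the stiffness in medium, unadjusted by any model, and set the number of chips from the scatter in those forces.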